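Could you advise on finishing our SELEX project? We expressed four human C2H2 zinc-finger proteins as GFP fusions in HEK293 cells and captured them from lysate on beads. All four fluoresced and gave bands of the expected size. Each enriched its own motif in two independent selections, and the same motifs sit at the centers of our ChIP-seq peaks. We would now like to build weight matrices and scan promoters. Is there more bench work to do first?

You can go ahead with the data you have. Protein source becomes a concern with zinc-finger arrays when you are planning selections or facing empty ones. Human lysate often yields no motif despite healthy fluorescence and a correct band, which makes wheat germ extract the better starting point. Your four preparations, however, have already enriched reproducible motifs that an independent assay supports. Source mainly affects whether a motif appears, so remaking them would be unlikely to change the answer.

Build the matrices in the usual way. Choose a cycle with clear enrichment, before a few sequences dominate the pool. Align the reads containing the motif, count the bases at each position, add a small pseudocount, and convert the frequencies to log-odds scores against background. Do this separately for each replicate, and pool them if they agree.

Set score thresholds by how well they separate your ChIP-seq peaks from GC-matched control regions, then scan both strands of the promoters. Retain any reproducible secondary motif, because different groups of fingers can recognize different sites.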